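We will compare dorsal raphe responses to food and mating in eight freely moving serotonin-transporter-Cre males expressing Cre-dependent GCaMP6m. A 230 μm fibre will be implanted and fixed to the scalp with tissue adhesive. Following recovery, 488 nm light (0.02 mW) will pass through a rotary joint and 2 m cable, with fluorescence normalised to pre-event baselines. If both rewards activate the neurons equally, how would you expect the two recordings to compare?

The fibre is fixed to the scalp, which slides over the skull. Cable tugs will therefore move its tip within the brain, changing the light collected and damaging tissue. Mounting and thrusting pull much harder than eating, so the error will differ between conditions and coincide with the events of interest. Neither the rotary joint nor baseline normalisation removes it.

Even with equal activation, the recordings are unlikely to match. Mating should give larger artefacts, in either direction, and may dislodge the implant altogether. Anchor the ferrule to the skull with screws and dental cement, and check residual movement with an isosbestic channel or GFP controls before comparing the rewards.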